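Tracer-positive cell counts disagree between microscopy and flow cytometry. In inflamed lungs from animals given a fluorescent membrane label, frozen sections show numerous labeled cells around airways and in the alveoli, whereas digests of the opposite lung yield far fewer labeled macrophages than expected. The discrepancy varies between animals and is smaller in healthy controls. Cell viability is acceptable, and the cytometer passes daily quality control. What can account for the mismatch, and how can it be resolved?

Most likely, the digest is losing labeled macrophages or your gates are excluding them. Both worsen with inflammation, and viability describes only the cells you recovered.

1. Activated macrophages stay trapped in consolidated tissue or stick to plastic. Instill enzyme through the airway, mince, and digest for 30 to 45 minutes at 37°C, starting with 1 mg/mL collagenase D and 0.1 mg/mL DNase I. Then use polypropylene tubes and cold buffer with 2 mM EDTA. Count any lavaged cells too.

2. Inflamed macrophages shift outside healthy gates. Widen the scatter and singlet gates and, in mice, use CD64 and MerTK, since CD11b rises and Siglec-F can fall. Set tracer thresholds using inflamed, undyed lung.

3. Microscopy may be counting neutrophils, dye aggregates or autofluorescent cells. Add nuclear and macrophage stains, avoiding solvents and detergents, and examine undyed sections. Labeled cells around airways may also be interstitial macrophages, or dendritic cells that picked up dye during inflammation, so gate both by flow.

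4. Dye delivery and inflammation may differ between lungs. Alternate sides or split the same lobe between methods.

Start by backgating all tracer-positive events in your existing files, then examine the strainer residue from one digest for fluorescent cells. Excluded macrophages implicate gating, while bright residue implicates recovery. Use counting beads, because infiltrating cells lower percentages even when macrophage numbers are unchanged.

If recovery remains variable, use systematically sampled sections for counts and flow for phenotype.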